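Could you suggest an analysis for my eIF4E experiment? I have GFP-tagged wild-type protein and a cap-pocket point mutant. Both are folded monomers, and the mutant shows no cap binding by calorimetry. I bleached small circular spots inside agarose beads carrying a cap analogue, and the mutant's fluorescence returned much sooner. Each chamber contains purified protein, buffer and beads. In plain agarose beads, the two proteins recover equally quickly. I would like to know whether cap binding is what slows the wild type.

Yes, that reading is sound. In cells, a pocket mutant can also lose its hold on a slow partner, so faster recovery would call for a check of partner binding. Your chambers contain no such partners, and you have already verified that cap binding is lost.

Go ahead with the usual analysis. Calculate (spot − background)/(reference − background), divide by the prebleach mean, and find the half-recovery time, t½. For spot radius w, report 0.22w²/t½ as an apparent diffusion coefficient, and attribute the difference to cap binding.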